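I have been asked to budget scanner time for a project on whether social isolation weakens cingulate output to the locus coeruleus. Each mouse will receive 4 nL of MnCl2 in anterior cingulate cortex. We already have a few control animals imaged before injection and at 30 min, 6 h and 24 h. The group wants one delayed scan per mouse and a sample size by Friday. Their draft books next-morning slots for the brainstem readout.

The sample size depends on how much signal is left to measure, so I have to settle the hour first. The draft assumes that a far target fills late. But at roughly 5 mm/h, manganese covers 8 mm in under two hours, and a deposit this small is nearly gone in a day. Overnight change is therefore remaining supply minus clearance.

I expect the locus coeruleus to be bright at 6 h and weaker at 24 h. The nearer globus pallidus and substantia nigra should keep gaining, possibly through the striatal relay. A morning scan would suit those two, but could make a real isolation effect in our target look negligible.

That expectation rests on limited evidence, so I will test it in our controls. I will align and normalize the images, compute 100 × (S(t)/S(30 min) − 1) from mean regional intensity, and confirm that the source faded. I will also inspect the fourth ventricle for spillover. If the decline holds, I will book 6 h and use the 6 h mean and variance for the power calculation. Should isolation prove to slow transport, we will need a fresh timing pilot.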